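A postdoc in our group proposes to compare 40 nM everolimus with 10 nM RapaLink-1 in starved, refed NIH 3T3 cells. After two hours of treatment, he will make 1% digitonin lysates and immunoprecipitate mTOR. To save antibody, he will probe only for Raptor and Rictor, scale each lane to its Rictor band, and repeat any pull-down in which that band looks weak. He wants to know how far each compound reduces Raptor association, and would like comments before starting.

Both compounds lower the Rictor recovered with mTOR under these conditions, as well as the Raptor. His reference band will therefore shrink in precisely the lanes he cares about. Scaling to it will make both drugs appear to remove less Raptor than they do, and his repeat rule will send him back to redo successful IPs. The essential change is to probe for mTOR and use that as the denominator.

I would revise the plan as follows.

1. Prepare four groups: starved, refed with vehicle, refed with everolimus and refed with RapaLink-1. Starve for 12 hours, add compounds at hour 11, and keep them present during one hour of refeeding.
2. Reserve part of each digitonin lysate as input, then process the IPs side by side.
3. Blot both inputs and IPs for mTOR, Raptor and Rictor. The inputs show whether each protein was equally available for capture.
4. Divide each partner's IP signal by the mTOR signal in the same lane. Divide that result by the matching refed vehicle ratio to obtain relative recovery. He should expect values below one for both partners with either compound.
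5. Use the starved group to interpret the Rictor change. Refeeding alone adds about 30% to its recovery, so a treated value near the starved level suggests a blocked rise, whereas a clearly lower one indicates a fall below baseline.
6. Probe the same inputs for phospho-S6 and phospho-AKT S473, and draw signaling conclusions from these. Where Rictor declines and phospho-AKT is preserved, the appropriate wording is "reduced recoverable association."

His repeat rule also needs replacing. When precipitated mTOR drops in proportion to its partners, he should check extraction and capture before repeating the IP. When mTOR is well recovered and Rictor is weak, he should keep the lane and include it in the analysis.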